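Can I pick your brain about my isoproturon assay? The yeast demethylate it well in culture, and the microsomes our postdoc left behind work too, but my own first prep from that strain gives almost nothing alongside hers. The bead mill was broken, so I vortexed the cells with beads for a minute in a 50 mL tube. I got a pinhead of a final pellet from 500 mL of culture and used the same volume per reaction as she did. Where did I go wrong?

You most likely broke very few cells, so the same volume contained far less protein than hers. A pinhead from 500 mL is much too small.

1. Measure protein in both preps and compare activity per milligram. Similar values mean yield was the only problem.
2. Next time, make a thick cell slurry and add 0.5 mm glass beads up to the liquid surface. Vortex flat out or shake hard for ten 30-second bursts, cooling on ice between them.
3. Check for at least 70% breakage under phase contrast before spinning. If it stalls, use Zymolyase or borrow a French press.
4. Rinse the beads, clear the pooled lysate at 10,000 g for 10 minutes, then pellet at 100,000 g for an hour. Resuspend near 10 mg/mL and match her protein per reaction.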